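A spot of yeast on a plate with only inorganic phosphate may never grow, although the transporter under test works. Probably a weak transporter cannot meet the cell's whole demand, and growth requires that.

Worms expressing APOE4 can have failing egg-laying neurons whose axons, for unknown reasons, kink without breaking, so a count of breaks misses the damage. In both readings, I see a test that demands more than the thing being sought.

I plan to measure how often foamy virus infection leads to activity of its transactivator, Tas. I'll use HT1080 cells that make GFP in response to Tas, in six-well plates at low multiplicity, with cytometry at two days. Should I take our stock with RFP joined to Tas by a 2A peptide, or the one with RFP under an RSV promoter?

One of these markers needs something beyond infection, and whatever fails an added requirement drops out of the count. Making Tas corresponds to growing a colony or breaking an axon. It must start from a weak internal promoter, so the linked marker would hide silent or defective genomes. Nearly every red cell would be green, and I'd conclude that infection almost always succeeds.

With constitutive RFP, only about 10% of red cells are green at two days, even in this permissive line. I'll take the RSV stock and pilot both fractions. If 1% of cells are red, I need 400,000 cells for 400 double positives. I'll report the RFP titer alongside the green share.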